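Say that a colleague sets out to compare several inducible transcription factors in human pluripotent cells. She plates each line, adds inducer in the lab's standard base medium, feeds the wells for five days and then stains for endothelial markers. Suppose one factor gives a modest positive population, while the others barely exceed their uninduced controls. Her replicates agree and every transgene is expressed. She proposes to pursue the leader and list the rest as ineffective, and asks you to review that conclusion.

Every culture would have been seeded once and induced in the same medium. Agreement among replicates shows that the scores are reproducible there, but either choice can mask a capable factor. Depending on the factor and cell line, replating can move VE-cadherin positivity from near background to almost half, and a change of base medium can roughly triple conversion. Her order of merit could change, even with expression confirmed.

She should repeat the induction from a single batch of each line, using LaSR basal, mTeSR and plain DMEM/F12. In each medium she should replate some wells on day 2 and leave matching wells in place, with uninduced controls for both. Earlier maintenance and added growth factors must not vary. On day 5 she needs cell counts and separate readings of VE-cadherin, CD34 and CD31, treating a rise in percentage alone as better purity.

Factors that remain weak should get other densities, a longer induction and FGF2. She can then set aside those that still fail and rank the others under the conditions that suit each.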